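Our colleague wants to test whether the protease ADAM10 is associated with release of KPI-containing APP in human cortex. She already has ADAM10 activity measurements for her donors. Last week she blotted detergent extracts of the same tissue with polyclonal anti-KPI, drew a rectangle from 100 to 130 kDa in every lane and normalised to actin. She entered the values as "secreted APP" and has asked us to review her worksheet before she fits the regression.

Most people would go straight to the regression, but its outcome variable needs fixing. Her rectangle may include a roughly 100 kDa band, possibly APLP2 or immature APP, unrecognised by either sAPPα or sAPPβ antibodies. Its variation could create or conceal a correlation. Since that band is sparsely documented, she should co-stain with cleavage-specific anti-sAPPα and remeasure only the KPI band matching the upper sAPPα band. Even this gives pooled APP-KPI, potentially including full-length protein. To address release, she should regress the normalised upper sAPPα band itself on ADAM10 activity.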